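A low phenolic reading from a clarified juice extract is easily mistaken for a property of the juice. Part of the signal has been removed, probably on the suspended particles. Developing the assay's colour first, and filtering afterwards, gives a higher reading.

A weak band can mislead in the same way. After cells receive a standard dose of the crosslinker DSP, little of a fragment of the protein FMRP remains in the cleared extract. Most is in the pellet, probably caught in large networks. Each cleanup takes some of the target along with the debris.

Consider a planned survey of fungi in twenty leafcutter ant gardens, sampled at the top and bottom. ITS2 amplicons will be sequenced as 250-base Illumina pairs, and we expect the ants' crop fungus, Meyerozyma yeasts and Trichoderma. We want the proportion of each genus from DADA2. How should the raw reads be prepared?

Any preparation must dispose of poor data, and if poor quality is concentrated in particular members of a mixture, those members go too. Here filtering and merging do the work of the membrane and the centrifuge, while a bad tail drags an informative read into the waste. Affected genera would look minor, and the rest too abundant.

Forward-read quality can collapse near base 125 in Trichoderma and base 200 in Meyerozyma, for unconfirmed reasons, and standard processing can delete even a dominant genus. As with the juice, the remedy is to act before filtering. Remove primers and read-through, then apply Trimmomatic's SLIDINGWINDOW:5:20 to all samples, keeping pairs in which both mates survive. Run filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, and follow retention through merging. If long amplicons lose their 12-base overlap, trim more gently or analyse forward reads alone.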